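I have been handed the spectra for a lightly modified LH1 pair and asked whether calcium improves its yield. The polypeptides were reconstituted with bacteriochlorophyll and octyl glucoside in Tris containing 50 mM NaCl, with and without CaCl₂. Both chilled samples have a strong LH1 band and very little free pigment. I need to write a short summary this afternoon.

Could the salt be misleading me? It matters when a fragile engineered pair gives nothing without calcium, because an ionic strength around 0.06 M can hide weak assembly. In that case I would repeat the work near 0.02 M, leaving out the NaCl.

But this variant's own calcium-free sample already assembles strongly, so I have no missing band to explain. I will use the existing spectra, compare LH1 with free pigment in each, and report the ratio of yields in this buffer. The pair plainly assembles without added calcium.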